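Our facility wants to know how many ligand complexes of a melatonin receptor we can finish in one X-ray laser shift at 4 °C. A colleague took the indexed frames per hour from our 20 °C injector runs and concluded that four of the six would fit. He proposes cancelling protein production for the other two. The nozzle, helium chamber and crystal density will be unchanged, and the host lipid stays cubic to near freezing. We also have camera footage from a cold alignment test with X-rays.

The cancellation is premature, because the count of four assumes an equally thick stream at both temperatures. Cold cubic phase can be stiffer, leaving the nozzle wider and bunching up under pulses that would sever a warm stream. The additional material in the beam can give something like double the hits.

Use the alignment footage to check. Average several dozen beam-on diameters, do likewise for a warm run, and call the cold-to-warm ratio r. From the warm hit fraction H, calculate λ = −ln(1 − H). Predicted cold hits are 1 − exp(−rλ), but scheduling on hits would overpromise, since more will contain overlapping lattices. Use the single-crystal yield per frame, rλ exp(−rλ).

For illustration, λ = 0.2 and r = 2 raise that yield from 0.16 to 0.27. Each complex then needs about 60% of the collection time. Calculate its duration as the required indexed frames divided by the product of yield and pulse rate, add changeover time, and recount. All six might fit.

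Such gains are not well established across samples, so prepare all six, rank them, and fix the schedule from the first minutes of cold indexing.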